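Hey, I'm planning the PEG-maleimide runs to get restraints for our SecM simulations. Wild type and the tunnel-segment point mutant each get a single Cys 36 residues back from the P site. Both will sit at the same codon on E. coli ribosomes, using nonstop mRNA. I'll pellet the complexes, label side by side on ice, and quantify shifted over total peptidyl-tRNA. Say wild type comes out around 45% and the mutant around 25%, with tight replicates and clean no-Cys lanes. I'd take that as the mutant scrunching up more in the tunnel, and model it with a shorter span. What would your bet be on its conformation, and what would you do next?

I first want to know where this cysteine sits. At about 3.4 Å per residue, 36 extended residues span roughly 120 Å, against a tunnel of 80 to 100 Å. Wild-type SecM is already somewhat compact, but even ten helical residues remove only about 20 Å. So the probe is probably at the mouth or outside it, where labeling need no longer rise with distance from the P site.

How large is the effect? With simple first-order labeling, 45% and 25% correspond to rate-time products of 0.60 and 0.29. That is twofold, around 0.4 kcal/mol, or a thiol pKa shift of 0.3 units. Maleimide reacts with thiolate, so lying nearer rRNA phosphates could easily do that, as could packing against uL23 or uL24. A chain that lengthens could therefore label less by carrying its cysteine onto the ribosome surface.

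The shared truncation makes a register difference unlikely, and counting only peptidyl-tRNA largely removes released chains from the comparison. Clean no-Cys lanes and tight replicates make me believe the difference, but neither tells me which way the cysteine moved.

For direction, I have mainly the biology. SecM arrest depends on a particular compact conformation and its tunnel contacts, and a point mutation seems likelier to loosen that arrangement than tighten it. My bet, with modest confidence, is that the mutant is as extended as wild type or more so, with its cysteine in a less reactive spot near the exit. I wouldn't impose the shorter span.

Next I'd scan single cysteines in both constructs at roughly 24, 27, 30, 33 and 36 residues, using short time courses to separate rates from plateaus. If the mutant's rise from protected to accessible comes at fewer residues, it is more extended, and if it comes later, it is more compact. I'd build the restraint from that displacement, and treat a difference confined to position 36 as local environment.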